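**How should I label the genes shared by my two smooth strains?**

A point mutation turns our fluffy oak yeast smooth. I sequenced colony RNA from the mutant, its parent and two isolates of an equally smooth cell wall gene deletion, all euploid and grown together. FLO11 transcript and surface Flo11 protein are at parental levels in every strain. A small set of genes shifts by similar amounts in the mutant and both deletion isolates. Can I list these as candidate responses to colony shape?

Yes, list them as candidate morphology effects. Overlap becomes misleading when the control lacks FLO11 and the variant represses it. Losing Flo11 can alter many genes, including its own regulators, so such strains may resemble each other for reasons besides shape. Your strains all retain normal FLO11 transcript and protein, which removes that explanation, and your existing control is suitable. Report the shared genes with their log2 fold changes against the parent. Keep the word "candidate," since any deletion can have side effects of its own.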